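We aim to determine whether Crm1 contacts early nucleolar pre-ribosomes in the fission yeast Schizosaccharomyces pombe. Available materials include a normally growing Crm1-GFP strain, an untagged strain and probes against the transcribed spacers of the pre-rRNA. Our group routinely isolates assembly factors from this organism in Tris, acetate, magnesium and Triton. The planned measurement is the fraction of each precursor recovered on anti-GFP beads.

A precursor reaches the blot only if its link to the bait survives outside the cell. For budding yeast Crm1, our routine type of buffer can lose all such links, including that to nucleolar 35S, even though assembly factors purify well. A phosphate formulation retains 35S, 27S and 20S without extra Ran. That knowledge is qualitative and may not transfer to fission yeast, so buffer selection will precede any biological interpretation.

We will divide one extract per strain between the routine buffer and 15 mM Na2HPO4, 10 mM NaH2PO4 (pH 7.2), 150 mM NaCl, 2 mM EDTA, 50 mM NaF and 0.1 mM sodium vanadate, with NP-40 at 0.2% final. Both will contain protease and RNase inhibitors. Whole recipes will be compared because the decisive ingredient is unknown. After two hours of binding at 4°C and four washes, a fifth of the beads will serve to verify bait, and the rest will supply RNA.

A condition qualifies only if it enriches pre-40S and pre-60S RNAs over untagged cells. If neither qualifies, missing early precursors will be reported as inconclusive.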